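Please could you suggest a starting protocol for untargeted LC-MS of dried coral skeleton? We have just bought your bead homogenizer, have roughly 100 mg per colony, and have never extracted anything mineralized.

I would start by grinding dry and extracting with 80% methanol, without dissolving the mineral, since that releases calcium salts that suppress ionization. Practice on spare skeleton first.

Remove residual tissue, rinse briefly with ultrapure water and freeze-dry. Avoid bleach, which oxidizes metabolites. Crush to below 1 mm in a mortar, then mill in reinforced 2 mL tubes with two or three 2.8 mm zirconia beads. Try three 30-second bursts at about 5 m/s, cooling between them. Keep milling brief, because skeleton abrades plastic.

Weigh 50 mg into a clean tube, without beads or scraping, and record the mass for normalization. Keep solvent out of the milling tube, since scratched plastic, even reinforced, can release contaminants that suppress signals. Save the remaining powder. To the weighed portion, add 1 mL of cold, unacidified 80% methanol containing internal standards. Vortex, sonicate cold for 10 minutes and centrifuge at 15,000 g for 10 minutes. Repeat, combine the supernatants and dry them. Redissolve in 100 µL of 50% methanol and spin again, as fines block columns.

Inject 2 to 5 µL on C18 with a 5 to 95% acetonitrile gradient containing 0.1% formic acid, in both polarities, diverting the initial salts to waste. Include a pooled QC and blanks taken through milling and transfer, ideally with furnace-baked calcium carbonate, to show whether plastic travels with the powder.

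If signals are weak, halve the final volume. For lipids, re-extract the pellet with MTBE and methanol in glass. For compounds trapped within the crystals, dissolve it slowly in dilute acetic acid, uncapped, and desalt by polymeric SPE, accepting some loss of polar metabolites.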